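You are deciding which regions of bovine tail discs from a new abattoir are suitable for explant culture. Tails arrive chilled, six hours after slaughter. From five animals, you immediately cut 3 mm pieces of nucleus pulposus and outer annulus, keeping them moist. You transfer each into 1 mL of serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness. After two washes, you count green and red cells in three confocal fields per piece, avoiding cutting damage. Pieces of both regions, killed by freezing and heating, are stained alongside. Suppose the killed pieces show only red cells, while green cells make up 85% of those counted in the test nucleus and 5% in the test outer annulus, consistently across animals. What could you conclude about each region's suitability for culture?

Six hours in a chilled tail could cost some cells their lives, but the nucleus made the same journey and reads 85% green. Could the annulus have suffered separately? It lies nearer the surface and depends more directly on a blood supply, so I cannot exclude that. Drying and blade injury are unlikely explanations, since I kept the pieces moist and avoided cutting damage. Agreement across five animals argues against an accident, although a systematic staining fault would repeat just as faithfully.

The green nucleus cells show that my Calcein AM works, and the killed pieces show that dead cells in both regions turn red without turning green. But what shows that a living annulus cell would turn green? The dye must cross the matrix as an intact ester and be cleaved inside the cell. The nucleus is a hydrated gel, whereas the outer annulus consists of tightly packed collagen, where a hydrophobic ester may be delayed, bound, or hydrolysed to a form that cannot enter cells. Ethidium is chemically different, so its arrival does not vouch for the other dye. By avoiding cut surfaces, I may also be looking where delivery is poorest.

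A living cell that received no Calcein AM would still exclude ethidium, remain dark and drop out of my count. If a field held 80 living cells and 20 dead ones, and only one living cell stained, I would score one in 21, about 5%, in tissue that was 80% alive. That requires nearly complete staining failure, but none of my controls would reveal it.

I can test this by counterstaining sections of the stained annulus with a general nuclear dye, cutting them thin enough that access is no obstacle. If nearly all nuclei are ethidium-positive, the death is real. If many carry neither original colour, my percentage is unreliable.

I would go ahead with the nucleus, reasonably confident of its starting viability. The annulus may be dead or healthy, and I would leave its suitability undecided until I have that count.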